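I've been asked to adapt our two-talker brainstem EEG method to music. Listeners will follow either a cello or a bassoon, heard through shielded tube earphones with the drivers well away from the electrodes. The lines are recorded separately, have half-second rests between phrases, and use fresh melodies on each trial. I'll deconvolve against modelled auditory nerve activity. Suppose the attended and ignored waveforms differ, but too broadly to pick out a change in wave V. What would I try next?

Electrical pickup is the obvious suspect, but the shielding and distant drivers make it a poor one.

I'm more interested in the way the input stops and restarts. Interruptions can provoke a big, sluggish response from a source other than the one being studied. Deconvolution can spread that response into lags where only a quick source seems possible, and if it changes with the task, the quick source gets the credit.

With speech, this is established: pauses of just 500 ms evoke attention-dependent cortical offset and onset responses, which turn into a slow shift across zero lag. My rests could do likewise, and I might report cortex as brainstem. For music that's only a suspicion, and I can't predict the sign.

I'll therefore plot long negative lags, looking for separation that begins well before zero. I'll also average the unmasked 1–20 Hz EEG around rests of different lengths, looking near 100 ms and after playing resumes. Wherever either instrument has a rest long enough to evoke a response, I'll zero the EEG, preserve the timing, and use that one masked record for both deconvolutions. If I'm right, the baselines should converge. The fresh melodies must go as well: each will be heard once attended and once ignored, with order counterbalanced.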